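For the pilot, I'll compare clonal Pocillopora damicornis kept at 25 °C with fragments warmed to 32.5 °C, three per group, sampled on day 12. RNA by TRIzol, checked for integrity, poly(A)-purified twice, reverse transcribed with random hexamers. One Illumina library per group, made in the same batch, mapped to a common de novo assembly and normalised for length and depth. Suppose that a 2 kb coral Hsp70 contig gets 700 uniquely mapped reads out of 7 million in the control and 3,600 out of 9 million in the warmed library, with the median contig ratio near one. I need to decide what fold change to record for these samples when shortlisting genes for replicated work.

I start with 700 reads in 7 million, or 100 per million, against 3,600 in 9 million, or 400 per million. Could preparation or mapping have produced that ratio? Length, hexamer preference and mappability all affect the counts, but I am comparing the same contig in clonal material, with intact RNA, one preparation batch and one assembly. Those biases should largely cancel, and any remainder is very unlikely to approach fourfold.

What might not cancel is library composition. Warmed fragments may lose symbionts, whose RNA is also polyadenylated, raising every coral transcript's share of the reads. To explain the whole change, coral RNA would have to go from a quarter or less of the library to nearly all of it. That would shift contig ratios broadly, whereas the median is near one. I could confirm this using coral contigs alone, but I expect little correction.

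I would record a fourfold increase, or a log2 fold change of 2, and shortlist this Hsp70. Counting error is only roughly 4%, so the figure describes relative abundance in these two day-12 samples well, and the replicated work will show how much it varies between fragments.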